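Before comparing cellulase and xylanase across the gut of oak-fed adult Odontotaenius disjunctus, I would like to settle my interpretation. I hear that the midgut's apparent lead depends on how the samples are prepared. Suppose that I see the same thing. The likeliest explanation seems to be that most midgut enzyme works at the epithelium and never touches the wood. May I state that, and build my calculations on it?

You may suggest it, but you cannot state it as fact or calculate as though it were. The way the readings arise shows why.

A whole segment gives T = C + W, where C is activity collected with the contents and W is activity remaining with the wall. Set midgut C to one unit. In these beetles, midgut W is then about four, making T about five. The combined hindgut has C near two and little W. Thus T favors the midgut, while C favors the hindgut, most convincingly for xylanase.

Now write W = E + R. Here E is enzyme that never meets wood, and R is enzyme that does but gets left behind during gentle collection. Your explanation needs E to dominate. The assay supplies only the sum, so it cannot distinguish that case from a large R.

C and W themselves are measurable. Slit each segment, open the midgut's peritrophic membrane, and extract the contents, wood and all, apart from the wall. Rank by C per gram of beetle with the hindgut compartments summed, and report W simply as wall-associated activity.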